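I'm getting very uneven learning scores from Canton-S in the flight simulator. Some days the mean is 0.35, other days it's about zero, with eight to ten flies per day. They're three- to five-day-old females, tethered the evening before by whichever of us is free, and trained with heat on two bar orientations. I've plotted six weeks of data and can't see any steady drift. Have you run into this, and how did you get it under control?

My best bet is sampling noise. Individual scores often have a standard deviation around 0.4, so nine flies give a standard error near 0.13. A true mean of 0.2 would readily produce days at both zero and 0.35.

Check by shuffling your existing scores among days a thousand times. If the real daily means scatter no more than the shuffled ones, there is no evidence of bad days. Also replot by who did the tethering, which is the likeliest real cause. Body angle, head fixation and chilling time all vary between hands. If one person's flies look better, split a batch between you, run them blind, and adopt the better technique. Level each head under a scaled eyepiece too, since pitch shifts the bars on the retina and can affect memory. If your background is black, compare your current bar height with about 20° above eye level, though the benefit is uncertain for orientation learning.

Next I'd suspect overnight condition, then heat delivery. Use flies from uncrowded bottles and hold them in a humid box at 25°C with sugar and water. Check beam power daily and aim for every fly. Frequent flight stops on low days point to condition, while steady flight with poor avoidance during training points to the heat.

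Either way, plan on 25 to 30 flies per group over several days, more for modest differences, with controls interleaved and exclusion rules fixed beforehand. Punish each orientation equally often every day so that pattern preference cancels. If the pooled mean stays below about 0.15 despite good avoidance, try Canton-S from a lab where the assay is working.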